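A metabolism researcher would naturally assume that methotrexate simply switches off folate cycling. Yet in stressed zebrafish beta cells, hours of treatment conceal that pathway's role in recovery from oxidation. The drug may also be blocking production of the very molecule whose recovery is being followed.

People studying cellular recycling meet something similar. They block breakdown and count the fluorescent spots that pile up. With long exposures, counts can change even in mutants that cannot recycle this way, possibly because other processes are disturbed. Both measurements may contain more than the process on the label.

Now consider this experiment.

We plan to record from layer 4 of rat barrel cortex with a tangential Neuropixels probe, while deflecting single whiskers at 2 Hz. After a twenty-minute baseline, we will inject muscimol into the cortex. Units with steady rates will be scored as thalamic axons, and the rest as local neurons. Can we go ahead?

Muscimol is our methotrexate, cortical firing is its target, and thalamic firing is the process we assume is untouched. But cortex feeds back to thalamus, and terminals might respond directly. We could therefore score real axons as local. Shortening exposure helps in those other assays, but we know of no such safe window here.

In mouse visual cortex, axons can lose about 80% of their firing. Findings vary between labs, and in rats this is only a suspicion. So run a pilot first. Look for residual activity where neighbouring cells are nearly silent, and for a slow, widespread second peak in the averaged multichannel waveform. Then silence the whisker thalamus with tetrodotoxin. True thalamic axons should stop, and their earlier rates will tell you how much muscimol suppressed them.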